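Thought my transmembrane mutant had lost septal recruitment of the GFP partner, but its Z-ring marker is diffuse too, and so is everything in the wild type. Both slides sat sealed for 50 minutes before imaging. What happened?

The cells most likely ran out of oxygen. Under a sealed coverslip, a dense bacterial sample can use it up within minutes, and the membrane potential then falls. Several division proteins, including the FtsZ anchor FtsA, depend on that potential for membrane binding, so rings and their partners can disperse, particularly in Bacillus. Since the wild type failed too, these slides tell you nothing about your mutant's recruitment.

For the repeat, I'd change the mounting:

- Keep exponential cultures shaking at growth temperature until the moment you need them, and don't leave them waiting as pellets.
- Put about 1 µl on a thin, prewarmed pad of 1 to 1.5% agarose in a low-fluorescence growth medium with a carbon source.
- Leave it unsealed, or cut the pad into narrow strips inside a Gene Frame so that there is air alongside.
- Prepare one slide at a time and image within five to ten minutes, starting with wild type.

To confirm the cause, image a wild-type slide immediately, seal it and take fresh fields every ten minutes. Rings that disappear with time, but persist beside an air bubble or an open pad edge, point strongly to oxygen. It's worth checking those places on any suspect slide before you discard it.

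If rings are missing even on a fresh mount, look at the culture. Check that it is in exponential growth, that any inducer is at the right level, and that you haven't washed it into cold or nutrient-free buffer. Long filaments would suggest that division was already failing in the flask, perhaps because the two fusions are poorly tolerated together, so try each alone.

Once the wild type looks right, score the fraction of Z rings that carry the GFP partner, in a couple of hundred cells per strain over three cultures. Normal rings without the partner would support a recruitment defect, provided a blot shows that the GFP fusion and mutant protein are intact and at normal levels.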